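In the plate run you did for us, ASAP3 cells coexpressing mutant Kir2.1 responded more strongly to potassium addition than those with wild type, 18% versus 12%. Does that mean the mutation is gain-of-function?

Not on its own. Overexpressed Kir2.1 can shrink ASAP3's response to a given voltage change, independently of ion conduction. A mutant that expresses less or interferes less with the sensor could therefore give 18% without being more active. Gain of function is possible, since a more active Kir2.1 could hold cells more negative and so give a larger depolarisation when potassium is added. However, overexpressed wild type often already holds cells near the potassium equilibrium potential, leaving little room for extra conductance to show.

I would work through it in this order:

1. Check that the difference repeats. You want 18% versus 12% to hold across at least three independent transfections, since wells on one plate are only technical replicates.
2. Compare expression and cell health. A well averages all its fluorescent cells, so the fraction carrying the channel and the amount per cell both affect the response even if the channels are identical. Match DNA amounts and density, and use a red marker linked to Kir2.1 to count expressing cells and compare levels.
3. Compare raw baselines after subtracting wells without sensor. Background and intracellular ASAP3 both dilute the percentage change, and a few images will show whether membrane localisation differs.
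4. Test whether the mutant cells start more negative, using a voltage dye in cells without ASAP3. Run roughly 5, 15, 50 and 140 mM potassium, replacing sodium to keep osmolarity constant, and finish with gramicidin to normalise to about 0 mV. Include wells without channel and wells with 100 to 300 µM barium, which should largely remove a difference due to Kir current, provided the mutation spares barium block.
5. Measure the currents. Patch about 10 to 15 cells per construct and compare barium-sensitive current density from −120 to +20 mV. Pay particular attention to outward current between about −70 and −30 mV, because gain-of-function mutants can weaken rectification with little change in inward current. Image ASAP3 during the steps, including in ASAP3-only cells. Different responses to the same well-clamped step point to sensor interference.

If patching isn't available, titrate the channel DNA down over a tenfold range or more, keeping total DNA constant. Use the dye here too, since lowering Kir2.1 can itself restore ASAP3's sensitivity. A mutant that maintains its dye response at lower expression than wild type would be much better evidence. For now, report it as a larger potassium-evoked ASAP3 response.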